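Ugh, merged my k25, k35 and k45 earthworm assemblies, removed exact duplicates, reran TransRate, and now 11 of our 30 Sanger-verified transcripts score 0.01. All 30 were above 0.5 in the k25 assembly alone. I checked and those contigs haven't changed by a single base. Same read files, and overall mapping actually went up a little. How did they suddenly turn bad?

Those contigs are still fine. Almost certainly, they're now losing their reads to near-identical copies from the k35 and k45 assemblies. Removing exact duplicates leaves versions that differ by a few end bases or a single SNP. TransRate uses Salmon to assign each multimapping read pair to one contig, so one version can take nearly everything while the other looks unsupported and drops to the 0.01 floor. Overall mapping holds up because the reads still have somewhere to go.

To confirm it, BLAST the 11 against the merged assembly and look up their close matches in TransRate's contigs.csv. You should find that each original's coverage has collapsed and that a near twin has picked it up. Compare those twins with your Sanger sequences, because the winner could be either a more complete transcript or a chimera. If there are no twins, rerun in a fresh output directory and check that contig names are unique, since separate assemblies often reuse IDs. Prefixing each name with its k value prevents mix-ups.

For the fix, I'd run the unfiltered merge through EvidentialGene's tr2aacds, which selects representatives by coding sequence and is designed for pooled assemblies. Score the main set, keeping the alternates for isoform work. If you want something quicker, or need noncoding transcripts, use cd-hit-est with -c 0.98 -n 10. Earthworms can be very heterozygous, so you may need 0.95, at the risk of collapsing recent paralogues. CD-HIT also keeps the longest sequence, which isn't always the correct one. Either way, don't use the good contigs file from the current run, since it will omit transcripts you know are right.

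Then rerun TransRate and BUSCO, finding your 30 controls by BLAST because their representatives may have changed. Their scores should largely recover, and duplicated BUSCOs should fall with little loss of completeness. If the merge still doesn't beat k25 alone, keep k25 as the backbone and add only the genes it lacks.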